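Samples contain more than their targets, and the extras can obstruct measurement. DNA from sheep nasal swabs, for example, may test negative for a mycoplasma until diluted tenfold. An inhibitor, possibly the plentiful background DNA, survives purification and outweighs the benefit of having more template.

Blood plasma likewise resists digestion by a protease, because of small solutes that may be salts. Diluting plasma and enzyme together leaves the suppression in place, whereas dialysis relieves it. Both reactions improve when they meet less of the accompanying material.

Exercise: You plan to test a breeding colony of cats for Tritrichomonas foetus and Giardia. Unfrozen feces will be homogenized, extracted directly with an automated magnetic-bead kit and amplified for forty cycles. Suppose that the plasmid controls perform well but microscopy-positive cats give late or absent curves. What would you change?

Solution: Only the specimens carry a crude background into the reaction, so good controls cannot exclude suppression. Fecal residues match the swab inhibitor and plasma solutes, and polymerase matches the protease. Nearly every direct extract may be affected, undercounting infected cats.

Dilution can help PCR but costs template, so first try removal, as with plasma. Here that means a solvent wash. Using a hood and resistant tubes, mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol. Centrifuge, dry the solids at 40°C and extract them. Delay typically drops by three to four cycles. Adopt the wash if spiked control DNA shows less inhibition and known positives amplify at least as early as without it.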